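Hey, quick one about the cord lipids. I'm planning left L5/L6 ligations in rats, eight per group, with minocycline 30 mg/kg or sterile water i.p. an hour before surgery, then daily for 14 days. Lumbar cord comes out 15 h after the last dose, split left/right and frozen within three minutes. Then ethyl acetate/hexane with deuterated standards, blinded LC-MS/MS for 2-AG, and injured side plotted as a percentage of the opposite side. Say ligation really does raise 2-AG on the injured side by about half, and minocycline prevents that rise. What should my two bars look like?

Since each bar is a ratio, it is worth asking whether systemic minocycline also moves 2-AG on your reference side. A proportional shift on both sides cancels within each rat. To mimic complete prevention, the drug would have to raise the uninjured side by about half while leaving the already elevated injured side alone, and there is little reason to expect that. Ligation can have some contralateral effects too, but these are usually much smaller than the ipsilateral ones. Your deuterated standards will give you amounts per gram, so you can compare the right sides between groups without another experiment.

The other consideration is handling, because 2-AG accumulates after death and isomerises to 1-AG during work-up. Both halves share the same delay and extraction, so proportional changes again cancel. An equal amount added to both sides would compress the ratio: adding as much as the original baseline would turn 150% into 125%. That makes it worth keeping your freezing quick and simultaneous for the two halves, but it would not create a side difference or reverse the pattern. Ethyl acetate/hexane is also a sensible choice for limiting isomerisation.

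On your assumptions, expect the vehicle bar at roughly 150% and the minocycline bar at roughly 100%, with a reference line at 100% marking no difference between sides. The vehicle bar could come in somewhat lower if post-mortem production dilutes the rise, but I would run this as planned. Calculate left over right for each rat, plot the eight values on each bar, and report the absolute concentrations alongside so readers can see that the injured side is the one that moved.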